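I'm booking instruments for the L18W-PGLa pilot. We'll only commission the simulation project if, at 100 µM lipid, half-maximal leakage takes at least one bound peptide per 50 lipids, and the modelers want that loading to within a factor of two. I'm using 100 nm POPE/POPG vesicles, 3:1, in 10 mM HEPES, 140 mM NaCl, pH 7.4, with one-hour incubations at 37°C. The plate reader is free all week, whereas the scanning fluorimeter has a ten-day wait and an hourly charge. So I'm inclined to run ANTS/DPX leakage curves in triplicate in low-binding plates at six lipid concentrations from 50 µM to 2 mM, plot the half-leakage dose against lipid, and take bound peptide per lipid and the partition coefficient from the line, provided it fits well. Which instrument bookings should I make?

I need the bound loading at 100 µM lipid, where one peptide per 50 lipids means 2 µM bound peptide. The proposed line treats total dose as free peptide plus loading times lipid concentration. That mass balance is sound, but the slope gives my loading only if half-leakage requires the same loading and free concentration throughout the series.

Adsorption could distort the low doses, though low-binding plates reduce that concern. Optical effects at 2 mM should be largely handled by normalizing each concentration to its own detergent control. The lipids should also be fluid at 37°C.

I have more trouble dismissing contact between vesicles. PGLa is cationic, POPG is anionic, and membranes rich in PE readily adhere and can fuse as their charge is neutralized. Across a fortyfold lipid range, aggregation could change both peptide access and the way leakage occurs. The slope would be governed mainly by the millimolar samples, far from the condition I care about. Would a good fit reassure me? Not enough, because a gradual change in loading can still give six nearly collinear points with a misleading slope and intercept. I don't know that this will happen, but leakage alone cannot establish the required factor of two.

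The tryptophan in L18W offers an independent measurement, since its emission shifts on membrane binding. Resolving bound and free contributions against vesicle scattering calls for full spectra, and ten days is a small price beside a misdirected simulation project.

I would book both instruments now, and I am fairly confident the charge is justified. I would use the plate reader this week to find the half-leakage dose at 100 µM lipid, then use the fluorimeter to measure binding around that dose at the same lipid concentration, temperature and incubation time, with matched vesicle blanks. That measured loading should decide the commission.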